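Dear colleague,

Whenever you divide by a reference, you assume you know how it responds, and any mistake reappears in the answer. RNA sequencing counts, for example, are scaled on the premise that every gene keeps pace with total reads. Many don't, and the leftover trends can make unrelated genes look coordinated. Checking each gene against library size exposes this.

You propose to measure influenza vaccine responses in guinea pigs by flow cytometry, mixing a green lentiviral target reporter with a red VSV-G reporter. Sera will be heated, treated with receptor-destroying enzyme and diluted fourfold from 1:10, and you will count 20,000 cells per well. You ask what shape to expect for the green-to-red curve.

Your ratio also contains an untested premise, that the reference holds steady along the series, and any trend in it will bend the curve. Red is your scaling factor, and serum concentration is the variable to check it against. If red is steady, immune sera should give the familiar sigmoid. If strong serum suppresses red, that end will be lifted and neutralization understated.

I can't say which applies to guinea pigs. Ferret sera can inhibit VSV-G despite your treatments, and no one knows how. Ferret work should therefore start with the RdPro envelope, while either serves for mice.

Before sketching expectations, try both with several pre-immune and immune sera, including 1:10. Plot each background-corrected signal as a percentage of its no-serum value, and keep an envelope that runs level near 100%.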